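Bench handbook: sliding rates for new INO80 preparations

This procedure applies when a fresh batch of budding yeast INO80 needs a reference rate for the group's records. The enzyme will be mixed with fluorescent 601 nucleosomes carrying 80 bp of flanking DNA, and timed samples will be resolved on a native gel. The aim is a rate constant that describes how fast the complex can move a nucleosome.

1. Refold octamers from yeast H2A, H2B and H3. The customary Xenopus set slides roughly fiftyfold more slowly at 10°C and would understate the enzyme's speed.
2. Use all three, because yeast H2A–H2B and yeast H3 each contribute about sevenfold, and the gains multiply.
3. Take H4 from the Xenopus stock, since rates stay within twofold of fully yeast nucleosomes.
4. Mix 40 nM enzyme with 10 nM nucleosomes at 10°C, because at 30°C sliding is nearly over in seconds. Add ATP, sample the rise, and record the fitted rate.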